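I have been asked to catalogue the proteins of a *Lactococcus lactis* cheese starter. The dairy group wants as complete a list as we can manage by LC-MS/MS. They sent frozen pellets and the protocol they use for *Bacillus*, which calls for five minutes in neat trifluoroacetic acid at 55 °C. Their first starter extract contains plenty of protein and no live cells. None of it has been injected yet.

What I lack is a peptide count. Success with *Bacillus* doesn't vouch for other Gram-positives: in *Staphylococcus aureus*, this treatment can forfeit about two thirds of identifications while killing and yield look fine. I don't know how this starter behaves, so I'll divide one culture into six pellets of 2 OD units.

Three get 50 µL of acid as written, followed by 450 µL of 2 M Tris base. Three get 500 µL of 2% SDS, 10 minutes at 95 °C and beating with 0.1 mm silica beads (three 45-second bursts, 6.5 m/s, 90-second rests). After clarifying, I'll put all six through SP3 cleanup and trypsin.

I need equal peptide loads and identical acquisition. Match-between-runs stays off, or the better extracts will lend identifications to the worse ones.

Then I'll compare fully cleaved peptides, replicate precision and coverage, meaning proteins with two or more peptides divided by protein-coding genes. If the acid keeps up, I'll use it for its speed. Otherwise, the catalogue gets bead-beating.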